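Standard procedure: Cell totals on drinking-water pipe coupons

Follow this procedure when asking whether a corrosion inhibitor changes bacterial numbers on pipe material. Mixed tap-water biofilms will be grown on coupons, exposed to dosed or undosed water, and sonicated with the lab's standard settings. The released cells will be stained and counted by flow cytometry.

1. Sonicate about three coupons per condition first, because dispersing undosed biofilms doesn't prove that dosed ones disperse. Treatment-induced toughening is known in a sucrose-grown *Streptococcus mutans* strain and is only a risk here.
2. Inspect suspensions and coupons microscopically, since clumps and residue cause undercounting. If both are similarly scarce throughout, keep your settings.
3. Otherwise, try lengthening sonication stepwise, imaging and plating every condition to detect damage.
4. For comparable counts, use everywhere the shortest routine that disperses the toughest condition without lowering viability. If none does, measure the biofilms intact.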